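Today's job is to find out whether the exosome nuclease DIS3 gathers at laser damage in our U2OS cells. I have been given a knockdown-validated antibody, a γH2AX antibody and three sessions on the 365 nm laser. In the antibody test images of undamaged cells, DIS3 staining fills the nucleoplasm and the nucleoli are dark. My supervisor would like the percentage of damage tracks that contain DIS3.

Is there any reason to expect ordinary staining to miss the stripes? That happens with a protein such as EXOSC10, whose bright nucleolar pool dominates the image and probably leaves little free to reach the damage. There I would give 40 nM actinomycin D for an hour beforehand, enough to inhibit RNA polymerase I and release the protein while largely sparing the polymerase II transcription that its recruitment appears to need.

Our DIS3 is already in the nucleoplasm, and the nucleoli are dark. There is nothing to release, and the drug would only add nucleolar stress and a DNA intercalator. I will use the standard procedure.

1. I will seed cells on gridded glass-bottomed dishes and sensitize them overnight with 10 µM BrdU, keeping one dish as an unirradiated control.

2. I will draw a laser track across each chosen nucleus at constant settings, noting grid positions and times so that I can find the cells again.

3. I will fix one dish 30 minutes after irradiation and others earlier, since I do not yet know the timing in our cells.

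4. After permeabilizing and blocking, I will co-stain for DIS3 and γH2AX. I will image all dishes with the same settings and use a sample stained for γH2AX alone to exclude bleed-through.

5. I will locate the tracks in the γH2AX channel, then ask whether DIS3 along each one is brighter than the surrounding nucleoplasm. The unirradiated dish will show the background pattern for both stains.

6. I will score 20–30 cells per preparation in three independent experiments. For each time point, the percentage is 100 times the number of DIS3-positive tracks divided by the number of γH2AX tracks.

I can report those percentages directly as DIS3 recruitment under our irradiation conditions.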